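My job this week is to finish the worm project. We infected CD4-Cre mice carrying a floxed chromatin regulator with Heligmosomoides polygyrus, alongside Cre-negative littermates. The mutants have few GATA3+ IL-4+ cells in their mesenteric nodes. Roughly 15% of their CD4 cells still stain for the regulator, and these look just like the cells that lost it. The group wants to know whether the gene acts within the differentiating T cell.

It is tempting to call the effect extrinsic, but Th2 cells make the IL-4 that drives their own differentiation. With most cells deleted, the escapers may simply lack that signal. I will first compare them with the infected littermates. If they fall short, their resemblance to deleted cells decides nothing. IL-4 shortage would still be only my working explanation, and I can genotype sorted escapers to check that they are intact.

The answer has to come from mixed chimeras. I will reconstitute irradiated CD45.1 hosts with equal parts CD45.1/CD45.2 control and CD45.2 mutant marrow, then infect after at least eight weeks. The competent fraction is one minus mutant share times deletion efficiency, so 1 − 0.5 × 0.85 gives nearly 60%.

I will exclude host cells and compare GATA3+ IL-4+ frequencies in control and protein-negative mutant cells, paired by mouse. The controls must respond well, ideally matching control-only chimeras, or I will repeat with less mutant marrow. If mutants lag beside responding controls, the defect is intrinsic. If both respond normally, it was probably environmental.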